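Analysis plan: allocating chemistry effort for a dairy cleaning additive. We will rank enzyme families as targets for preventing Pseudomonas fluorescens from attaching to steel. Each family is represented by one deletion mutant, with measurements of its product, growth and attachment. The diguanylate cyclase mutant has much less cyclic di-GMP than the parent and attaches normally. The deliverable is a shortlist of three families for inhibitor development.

A hasty ranking would put the cyclases last and could discard a useful target. Depletion shows which copy supplies the bulk pool, while a minor contributor may govern attachment. In Acinetobacter baumannii, for instance, PPK1B supplies much of the polyphosphate, but biofilm depends on PPK1A.

We will therefore mark a family as unresolved until every copy is covered. We will identify paralogs by protein similarity, list other enzymes making the same product, and measure product and attachment separately for each mutant, matching passage histories. Normal product levels will not exclude a mutant. If all single mutants attach, we will test combined deletions.

Where an inhibitor is verified against the purified isoforms, we will fit attachment = genotype + treatment + genotype × treatment, with Tukey comparisons. A mutant that matches the treated parent and responds no further, above the assay's floor, will proceed to complementation.

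Each family will be ranked by its most influential confirmed copy or combination. Evidence for this pattern is mixed across laboratories, so reviewers should check our isolate's mutant results before approving the shortlist.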